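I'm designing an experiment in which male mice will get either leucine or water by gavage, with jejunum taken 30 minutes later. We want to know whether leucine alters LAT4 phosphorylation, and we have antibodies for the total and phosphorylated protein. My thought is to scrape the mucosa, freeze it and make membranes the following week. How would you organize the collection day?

I would organize it around isolating villi. LAT4 from scrapings can be so broken down that you cannot measure its phosphorylation. Washed villi give usable blots, although that doesn't prove the scraping itself does the damage.

Open each jejunum and gently clear the contents and mucus. From there, keep everything at 0–4°C, use calcium- and magnesium-free PBS, and include protease and phosphatase inhibitors at collection and lysis. Wash 1–2 cm lengths three times in 20 mL, shaking vigorously for 10 seconds per wash. Give them 30 minutes of slow rotation with 2 mM EDTA, then replace the liquid with 20 mL PBS. Collect the supernatant after five gentle inversions, and repeat with 15 vigorous ones.

Pellet, rinse and sonicate the villi. Clear the lysate at 2,000 × g for 15 minutes, then pellet membranes at roughly 100,000 × g for an hour. Your readout is actin-normalized phosphorylated LAT4 divided by actin-normalized total LAT4, with knockout tissue confirming specificity.

Reserve the ultracentrifuge for collection day, and snap-freeze the finished membranes for storage at −80°C.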